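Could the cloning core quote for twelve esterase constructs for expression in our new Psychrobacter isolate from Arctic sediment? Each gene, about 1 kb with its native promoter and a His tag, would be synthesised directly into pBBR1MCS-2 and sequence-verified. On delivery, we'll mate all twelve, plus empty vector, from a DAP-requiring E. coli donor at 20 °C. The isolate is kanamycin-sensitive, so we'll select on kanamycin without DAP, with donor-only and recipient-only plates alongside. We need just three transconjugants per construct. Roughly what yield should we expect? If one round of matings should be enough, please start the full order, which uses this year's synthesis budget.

Three transconjugants per construct is a modest requirement. With a hundred million recipients, even a frequency of one in a million would give about a hundred colonies. That arithmetic assumes, however, that the plasmid can enter this isolate, replicate and express its marker, and nothing stated establishes those steps.

Suppose colonies appear on all thirteen selections. Surviving donors could produce that picture, but omitting DAP prevents their growth, and the donor-only plate would expose carryover. Spontaneously resistant recipients could also produce it, but they would appear on the recipient-only plate. False successes are therefore reasonably well covered.

Suppose instead that every plate is blank. Esterase toxicity would not explain failure of the empty vector. Mating at 20 °C might reduce transfer, though that could be addressed with longer matings and the same constructs. The expensive explanation is an unsuitable backbone. Although pBBR1 has a broad host range, it need not replicate in a new Psychrobacter isolate (laboratories report mixed results in the genus), and the isolate's restriction systems might destroy incoming DNA. Kanamycin sensitivity shows only that untransformed cells will be suppressed. Because all twelve constructs share the backbone, they could all fail together, and the empty-vector control as scheduled would reveal this only after the year's budget was spent. The inserts could be recovered, but at the cost of twelve subclonings and fresh verification.

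No dependable yield can therefore be quoted yet, since anything from zero to ample is plausible. Moving the planned control forward would resolve this in perhaps one or two weeks, without any synthesis.

The core should prepare the quote but hold the order while empty pBBR1MCS-2 is mated into the isolate under the intended conditions, with a few restreaked colonies confirmed as Psychrobacter carrying recoverable plasmid. If one mating gives comfortably more than three transconjugants, order all twelve. If it gives only a few, scale up the matings and order. If it gives none, establish a working backbone, such as a shuttle vector with a Psychrobacter replicon, and have the genes synthesised into that.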